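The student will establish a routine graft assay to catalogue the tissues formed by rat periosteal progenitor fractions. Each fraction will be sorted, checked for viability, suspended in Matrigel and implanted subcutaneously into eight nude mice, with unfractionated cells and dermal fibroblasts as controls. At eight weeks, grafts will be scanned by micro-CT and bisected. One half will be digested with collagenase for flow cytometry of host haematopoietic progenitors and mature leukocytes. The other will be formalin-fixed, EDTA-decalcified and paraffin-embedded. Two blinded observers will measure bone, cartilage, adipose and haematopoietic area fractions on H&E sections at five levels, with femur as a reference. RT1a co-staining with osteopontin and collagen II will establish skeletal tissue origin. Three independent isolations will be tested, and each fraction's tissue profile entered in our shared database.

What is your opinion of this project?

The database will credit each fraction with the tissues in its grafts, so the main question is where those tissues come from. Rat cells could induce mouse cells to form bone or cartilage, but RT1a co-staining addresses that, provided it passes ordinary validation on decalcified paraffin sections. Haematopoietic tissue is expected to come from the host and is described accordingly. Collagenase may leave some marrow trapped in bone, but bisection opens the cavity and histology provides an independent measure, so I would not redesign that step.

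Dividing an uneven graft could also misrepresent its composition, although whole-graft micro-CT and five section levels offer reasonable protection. Before asking where any fat came from, though, how do we know it is fat? Paraffin processing extracts lipid, so the observers will really be scoring round holes, in a graft that began as gel. Whether anything else leaves such holes cannot be settled by reasoning. It has been found experimentally in Matrigel bone grafts that clear vacuoles can mimic marrow fat at eight weeks while containing no adipocytes. They are probably residual gel, although the evidence is narrow and some ossicles do contain real fat. The adipose scores could be entirely spurious.

I would proceed with one change, which is to verify the vacuoles before scoring them. At harvest, take a slice from the histology half for frozen sections before any paraffin processing, and stain it with Oil Red O. Next, stain for perilipin beside each of the five H&E levels, running identically processed fat as a positive control for both stains. Count only spaces with a perilipin-positive rim, supported by lipid staining. Enter those negative for both as non-adipocytic spaces, and make no fat claim for unstained grafts.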